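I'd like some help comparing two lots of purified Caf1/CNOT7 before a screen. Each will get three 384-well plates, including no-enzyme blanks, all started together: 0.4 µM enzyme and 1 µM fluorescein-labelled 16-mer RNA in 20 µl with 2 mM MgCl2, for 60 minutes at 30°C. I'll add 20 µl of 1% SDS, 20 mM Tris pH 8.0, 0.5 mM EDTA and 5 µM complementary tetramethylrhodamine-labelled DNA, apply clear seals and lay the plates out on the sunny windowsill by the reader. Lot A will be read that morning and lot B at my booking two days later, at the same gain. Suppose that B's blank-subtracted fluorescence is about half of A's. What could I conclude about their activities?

The signal comes from fluorescein on shortened RNA that can no longer pair with the quenching probe. Comparing lots therefore requires that a given amount of product be equally bright at both readings. SDS should stop the enzyme, but it does nothing to protect the dye.

Fluorescein photobleaches readily, and clear seals and window glass both transmit the blue light it absorbs. Lot A gets a few hours of exposure at most, whereas lot B gets two days, along with warming that may cause evaporation or condensation. That could easily remove half the signal or more, and it pushes in exactly the direction you would see.

Using the same gain cannot restore lost dye. Nor does blank subtraction, which removes an offset, whereas bleaching shrinks the product signal itself. The blanks may also change differently as their tetramethylrhodamine fades. All three B plates share the exposure, so they could agree closely and still be misleading.

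Put both lots on the same plates, with no-enzyme blanks and fully deadenylated standards, keep them under foil and read them in one session. If the booking forces a delay, run both lots on that later day. Include a shorter time point or an enzyme dilution to confirm that you are in the linear range.

From the windowsill plates, you could not conclude that B is less active. Two equally active lots could give that twofold difference.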